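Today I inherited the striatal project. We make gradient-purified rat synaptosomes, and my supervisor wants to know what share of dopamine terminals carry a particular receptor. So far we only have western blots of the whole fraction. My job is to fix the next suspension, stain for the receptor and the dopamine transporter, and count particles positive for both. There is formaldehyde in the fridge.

What else could make a particle positive for both? A dopamine terminal glued to a receptor-bearing neighbour would do it, and could pass my size filter. That rules out the bottle in the fridge, since formaldehyde clumps floating synaptosomes even with a quick, cold fix and glycine afterwards.

I'll order the crosslinker EGS, whose leftover reactive groups can be shut off for good. The sample goes into cold, amine-free PBS and receives 2–2.5 mM EGS, freshly dissolved in dry DMSO. After 10 minutes I'll add pH 7.0 glycine to 50 mM and leave it at 4°C for 30 minutes. An hour on positively charged polylysine glass should anchor the negative particles with no centrifuge involved.

Some terminals may already be stuck together, so I'll cut spare pelleting steps and have the coverslips ready beforehand. Before counting receptors, I'll stain for VGLUT1 and VGAT, which should rarely coincide unless I have aggregates.

I am extrapolating from qualitative observations on crude mouse cortex. I still need to validate both antibodies and see whether fixed and unfixed particles, plated equally, have matching sizes.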